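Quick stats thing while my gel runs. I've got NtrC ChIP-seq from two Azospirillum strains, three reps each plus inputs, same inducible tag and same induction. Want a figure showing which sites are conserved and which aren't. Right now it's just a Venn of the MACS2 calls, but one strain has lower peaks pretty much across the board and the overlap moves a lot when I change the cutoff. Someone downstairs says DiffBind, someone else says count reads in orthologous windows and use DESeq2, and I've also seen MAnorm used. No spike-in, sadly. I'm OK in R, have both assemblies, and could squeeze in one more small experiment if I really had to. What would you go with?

I'd count reads in orthologous windows and use DESeq2. It uses your replicates and copes with two assemblies. DiffBind expects shared coordinates and normally runs DESeq2 anyway, while the original MAnorm doesn't model replicates. Drop the Venn, since it turns weaker peaks into apparent losses.

Map each strain to its own assembly and keep peaks found in at least two replicates. Align the genomes with progressiveMauve, take the union of summits, and count fragments in roughly 200 bp windows that map one to one. List sites without an orthologous sequence separately. Use the inputs to flag copy number differences, particularly across Azospirillum's several replicons, but don't subtract them from the counts.

Normalisation is the real decision. Lower peaks everywhere could mean a poorer IP, less NtrC or less phosphorylation, and none of these packages can tell which. Even at equal protein levels, phosphorylation can differ severalfold and hide sites in either strain. I'd estimate size factors from strong shared sites with intact motifs, then check which conclusions survive normalising to background bins. State that differences are relative to the shared sites, because that scaling removes any global change.

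For the figure, plot mean log2 normalised signal in one strain against the other, with known targets labelled. Separate promoter from non-promoter sites, since phosphorylation can shift them in opposite directions. Colour sites as different (FDR below 0.05 and over twofold), conserved (enriched in both and confidently within twofold) or unresolved. DESeq2 tests that similarity with altHypothesis="lessAbs" and lfcThreshold=1, so noisy sites don't get called conserved by default. Add paired heatmaps of enrichment over input to keep the global difference visible.

Before calling sites strain specific, I'd do the extra experiment. Grow both strains side by side, matched for nitrogen status, at low and high inducer doses about fourfold apart, including your current one. Do ChIP-qPCR at three or four shared sites, a few missing from each strain and a negative region, adding equal amounts of foreign chromatin carrying the same tag before the IP. Run ordinary and Phos-tag westerns too, keeping Phos-tag extracts cold and unboiled, with a heated control. Phosphorylation's effect on binding varies between regulators, so check whether it tracks your NtrC enrichment. Sites recovered at either dose can bind in both strains, while those still missing remain provisional unless a sequence change explains them.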